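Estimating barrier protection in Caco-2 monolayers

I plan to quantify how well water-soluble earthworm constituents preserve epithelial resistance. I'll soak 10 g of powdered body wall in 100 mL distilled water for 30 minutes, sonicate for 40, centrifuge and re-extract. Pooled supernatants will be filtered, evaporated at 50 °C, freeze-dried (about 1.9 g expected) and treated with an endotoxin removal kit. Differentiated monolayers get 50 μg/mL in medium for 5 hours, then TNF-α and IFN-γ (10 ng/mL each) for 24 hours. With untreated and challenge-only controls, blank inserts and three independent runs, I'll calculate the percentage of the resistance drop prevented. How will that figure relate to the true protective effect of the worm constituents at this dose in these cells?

The figure would mislead if something other than the worm constituents moved resistance appreciably, and the natural suspect in a soil animal is bacterial endotoxin. However, body wall excludes most of the gut bacteria, the extract goes through endotoxin removal, and only 50 μg/mL reaches the cells. Differentiated Caco-2 monolayers also respond weakly to LPS, so remaining traces should matter little beside a direct TNF-α and IFN-γ challenge. The dose is likewise too small to alter the reading physically: even if it were all sodium chloride, it would add under 2 mOsm to medium of roughly 300 mOsm.

Subtract the blank inserts, express each monolayer relative to its starting resistance, and calculate 100 × (extract plus challenge − challenge only) / (untreated − challenge only) for each run.

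The mean should be a fair estimate of the true protective effect of these water-soluble constituents at 50 μg/mL in your cells, subject to ordinary run-to-run scatter, with no substantial bias expected in either direction.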